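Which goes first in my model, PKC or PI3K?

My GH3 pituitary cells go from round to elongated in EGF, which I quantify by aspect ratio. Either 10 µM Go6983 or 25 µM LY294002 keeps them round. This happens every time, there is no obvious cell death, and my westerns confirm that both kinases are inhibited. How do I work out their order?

You haven't yet shown that either belongs in the model. GH3 cells have L-type calcium channels, and both of your compounds reportedly affect those channels. If elongation depends on that calcium entry, you could get exactly these repeatable results, healthy cells and convincing westerns with neither kinase involved.

I would put most effort into a second, structurally different inhibitor for each kinase. Try wortmannin at no more than 1 µM, and a PKC pseudosubstrate covering the relevant isoforms. Check that both work to the end, topping up the unstable wortmannin and following phospho-Akt. If cells elongate with a kinase shut down, your earlier drug probably acted elsewhere.

Alongside those wells, run PMA without EGF. It asks whether PKC activation is enough, though it leaves necessity and atypical PKCs untested. Then run EGF with nifedipine or diltiazem, titrating each. If both block, pursue the channel with knockdown and see whether your original compounds cut calcium influx, since channel blockers also lose selectivity at high doses.

Until separate approaches agree, write that elongation is "sensitive to Go6983 and LY294002".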